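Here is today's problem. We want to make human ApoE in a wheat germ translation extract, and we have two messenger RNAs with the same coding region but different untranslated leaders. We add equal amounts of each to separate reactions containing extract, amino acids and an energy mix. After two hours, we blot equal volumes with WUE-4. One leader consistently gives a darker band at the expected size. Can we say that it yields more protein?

Yes, provided the blot passes the usual checks. You may remember that this antibody underestimates ApoE carrying sialic acid. That becomes a problem when the protein has passed through a mammalian secretory pathway and your samples have been modified to different degrees. If you were comparing hepatocytes with their medium, you would run neuraminidase digests beside mock digests before trusting the intensities.

Now look at where our protein came from. Wheat germ extract doesn't sialylate its products. Both messages encode the same polypeptide, so the antibody sees the same target in every lane, and a digest would tell us nothing useful.

So carry on normally. Run independent reactions for both leaders on one gel, with a reaction lacking RNA to identify background bands. Dilute the strongest sample in series to establish the linear range. Subtract background, measure the full-length band, and divide the mean for one leader by the mean for the other. That ratio is your relative yield of ApoE.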